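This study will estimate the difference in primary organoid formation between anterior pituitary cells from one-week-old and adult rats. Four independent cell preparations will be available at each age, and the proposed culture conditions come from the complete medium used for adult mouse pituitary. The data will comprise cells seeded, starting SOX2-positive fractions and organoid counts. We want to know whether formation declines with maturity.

Each count reflects both the stem cells plated and their response to the medium. In C57BL/6 mice, complete adult medium lowers day-seven yield without detectably altering adult yield, compressing the age difference. That effect is not established in rats, so we will check for it first.

Every preparation will be divided between complete medium and a reduced medium of supplemented serum-free base, 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin. Seeding will be matched, and all cultures will be scored on the same day before passage. We will tabulate both media per total cell and per SOX2-positive cell seeded.

This pilot can reveal a benefit but cannot identify its cause. Changes will be judged against variation among preparations. If none is clear, we will present both media without excluding inhibition, which noise or opposing effects could conceal. If either age loses yield, we will remove factors singly from complete medium and retest before accepting a ratio. If either gains and neither loses, reduced medium will supply the primary estimate.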